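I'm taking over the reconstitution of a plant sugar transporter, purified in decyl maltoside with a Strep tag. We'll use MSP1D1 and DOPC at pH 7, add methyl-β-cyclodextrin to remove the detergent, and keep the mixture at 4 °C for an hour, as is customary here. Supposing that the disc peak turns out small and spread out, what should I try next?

Before altering ratios, I notice that we combine a fast switch with a chilled mixture. Ordering takes molecular movement, which may be too sluggish to follow the switch.

Lipid exchange trailing behind detergent capture is the probable reason that cyclodextrin makes fewer, more irregular discs from C12E8 in the cold. My detergent differs, so I can only suspect it, but I might otherwise blame the transporter unfairly.

DOPC can be fluid and still assemble poorly. With C12E8, the answer is 10–15 minutes near 30 °C and chilling afterwards, so I'll test warmth before trying an overnight wait. I'll compare empty discs at 4, 20 and 30 °C, prewarmed as needed and sampled at 10, 15 and 60 minutes. If warmth sharpens the peak, I'll try a transporter aliquot and take the lowest temperature that gives a sharp peak with activity intact.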